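A measure that responds to two things will credit one with differences that belong to the other.

Geneticists meet this when disease genes look distinctively wired into an interaction network. Those genes are concentrated in certain cellular functions, which have distinctive wiring themselves. Randomly chosen controls lack that concentration, so the comparison usually exaggerates what is special about disease.

Brain imagers face it when low protein levels in cerebrospinal fluid accompany apparently damaged white matter. Large fluid spaces possibly thin out the protein and distort the scan together. Adjusting for their volume tests this, although it may also remove real degeneration.

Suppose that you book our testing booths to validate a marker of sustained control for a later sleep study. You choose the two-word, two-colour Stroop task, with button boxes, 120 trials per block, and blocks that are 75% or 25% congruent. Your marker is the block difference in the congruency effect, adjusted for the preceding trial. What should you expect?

Your manipulation alters the mix of events, and a contrast inherits the effects of everything in that mix. Repeated word–response pairs stand where gene functions and fluid spaces stood. They mostly benefit congruent trials in the 75% block and incongruent trials in the 25% block. You may therefore get a convincing positive marker without sustained control, and later mistake an effect of sleep on memory for one on attention.

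Each word calls up the response made on its last showing, even when other trials have intervened. Previous-trial covariates miss this, and it can produce the whole marker. Reports from different labs conflict, so we advise checking in your pilot. Save every trial, and before cleaning, code ±0.5 for whether the word's last response in that block equals the current correct one. Add this to your multilevel model. If the congruency-by-block term disappears, retrieval suffices to explain it. If it persists, control and contingency learning both remain possible, so add unbiased diagnostic words before starting the sleep study.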